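If you fused a vaccine antigen to a self-assembling peptide, you would assume that it had to form visible particles to be worth injecting. Yet a fusion can look unassembled by light scattering and still greatly improve antibody responses, possibly by assembling weakly in tissue. An entrance test modelled on the usual success shuts out the unusual ones.

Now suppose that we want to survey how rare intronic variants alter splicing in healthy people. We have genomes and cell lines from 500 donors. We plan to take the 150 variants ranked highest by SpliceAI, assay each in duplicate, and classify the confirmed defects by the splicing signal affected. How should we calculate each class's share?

Before dividing anything, ask how a variant gets into the denominator. Our ranking is the light scattering, and our RNA assay is the immunization that some good candidates never receive. Here the excluded class is known: variants that break branchpoints can score modestly, or even zero. We would report too small a share for them, and a gentler cutoff would still leave some outside.

So sample them separately. Overlap the variants with experimental and predicted branchpoint maps, keep changes at the branchpoint or the two preceding bases, and rank these without SpliceAI. Make another group of variants that introduce an acceptor dinucleotide between the branchpoint and the natural acceptor. Assay both groups alongside the original one, then report candidates, numbers tested and confirmations for each route separately.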